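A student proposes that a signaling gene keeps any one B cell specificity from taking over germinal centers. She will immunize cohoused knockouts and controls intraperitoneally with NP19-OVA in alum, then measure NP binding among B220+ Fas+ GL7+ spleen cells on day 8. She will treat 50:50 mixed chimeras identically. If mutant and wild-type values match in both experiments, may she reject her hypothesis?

Both experiments rely on a single, very strong input. When output levels off before the process behind it does, that process can change considerably without leaving a trace. Drug screeners meet this with bacterial reporters that dim when protein secretion is blocked: modest inhibitors leave the signal unchanged, probably because only a severe block trips the feedback.

Here the unresponsive signal is NP dominance. With 19 haptens per carrier, high avidity leaves OVA binders at under 2% of germinal center B cells. Removing a restraint on the winner can hardly make its victory more complete, so she risks discarding a correct hypothesis. The chimeras share this limitation. They also ask whether mutant cells beat wild-type cells, which differs from asking which specificity wins.

She could therefore conclude only that no difference appears with a dense conjugate. To test her idea, she should lower the density until both specificities coexist. About 3 NP per OVA favors OVA and about 9 favors NP, although every batch needs a wild-type pilot. She should stain for both and calculate each mouse's dominant-to-subdominant ratio. If she is right, knockouts should lean further toward OVA with the first conjugate and further toward NP with the second.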